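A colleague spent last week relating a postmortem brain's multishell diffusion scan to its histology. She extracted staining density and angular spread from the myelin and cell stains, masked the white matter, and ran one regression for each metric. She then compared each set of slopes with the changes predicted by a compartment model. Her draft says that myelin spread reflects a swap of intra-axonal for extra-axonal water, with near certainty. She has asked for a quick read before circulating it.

**Review:** That conclusion may belong to myelin density. Where fibres splay, myelin tends to be sparser, and a separate regression credits both effects to spread. The two candidates reduce anisotropy alike, so the verdict rests on a slight movement of the spherical mean, which density readily supplies. High confidence offers no protection.

Please plot spread against density, then put all four centred metrics into one regression with an intercept. Redo the matching with the new spread coefficients. If the mean shift disappears and orientation dispersion takes over, the draft was describing shared variance.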